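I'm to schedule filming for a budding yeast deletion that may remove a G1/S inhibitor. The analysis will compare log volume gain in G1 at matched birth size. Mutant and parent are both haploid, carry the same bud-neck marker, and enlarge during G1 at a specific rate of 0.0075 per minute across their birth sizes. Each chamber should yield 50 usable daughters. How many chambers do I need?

Before counting, I should be sure of the score, since it blends two quantities and more cells won't cure a bias. Groups unequal in an unwanted ingredient look unequal in the wanted one, as when crossing nerve fibres inflate an MRI index of water movement along vessels. Slow yeast daughters gain less in a G1 of normal length, which would force me to score minutes.

But that requires a growth difference, and these strains share one rate during G1 itself. Log gain is just minutes multiplied by 0.0075 in both, so a ten-minute shortening will appear as a drop of 0.075.

The analysis can stand. I'll book two chambers per strain for the first 100 daughters, the usual independent parental replicates, and six per strain to confirm a hit with 300.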